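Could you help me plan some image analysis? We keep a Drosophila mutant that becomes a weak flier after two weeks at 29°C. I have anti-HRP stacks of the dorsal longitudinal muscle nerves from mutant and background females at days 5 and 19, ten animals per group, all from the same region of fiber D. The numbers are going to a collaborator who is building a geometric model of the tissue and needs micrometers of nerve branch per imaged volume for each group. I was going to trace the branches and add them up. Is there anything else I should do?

Go ahead and trace them. With aging poor fliers, I would hesitate if length were being used to judge the condition of the synapses. HRP labels neuronal membrane even where synaptic proteins have gone, so that question requires the fraction of boutons retaining Synapsin and dPak. Your collaborator, however, needs the amount of branch in a volume. A branch occupies that space whatever the state of its synapses, so your existing stain measures the right thing.

1. Check the pixel size and slice spacing in each file, since a calibration error would pass straight into the model.
2. Crop every stack to the same area and depth, starting from the same muscle surface. This matters most, because the length you recover depends on the volume you sample. Thirty 1 µm slices are suitable if your stacks allow it.
3. Code the filenames to hide age and genotype, and settle on one rule for faint branches and those that leave the field.
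4. Trace all HRP-positive neurites in three dimensions, counting each segment once. A flat projection would shorten branches that run into the tissue.
5. Sum the lengths in micrometers and divide by the imaged volume in cubic micrometers. If a fly contributed several stacks, average them to give one value per animal.
6. Calculate the mean and spread for each group. To learn whether the mutant changes differently from its background, fit a genotype-by-age interaction with a two-sided test. Older arbors may well be longer, so do not reject an increase as a tracing mistake.
7. Retrace a few coded stacks to check repeatability.

Send your collaborator the individual values, the dimensions of the sampled volume and its position on the fiber. Label the quantity as neurite length per volume in that region. You need no further staining for this model.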